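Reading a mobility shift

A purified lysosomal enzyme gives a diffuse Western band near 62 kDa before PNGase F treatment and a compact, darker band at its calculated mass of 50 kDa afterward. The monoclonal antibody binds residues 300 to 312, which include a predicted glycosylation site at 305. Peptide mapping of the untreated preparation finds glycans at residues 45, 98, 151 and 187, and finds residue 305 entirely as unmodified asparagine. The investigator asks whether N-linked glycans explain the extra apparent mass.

Diffuse bands arise because copies of one polypeptide carry different glycans and migrate at different rates. PNGase F releases those glycans, gathering the molecules into a narrower band that often looks darker.

The enzyme also converts each glycosylated asparagine to aspartate. When such a residue lies within a monoclonal antibody's linear epitope, detection can fade or vanish, possibly because of the added charge. That conversion requires an attached glycan, however. Residue 305 carries none in this preparation, and the occupied sites are all more than a hundred residues from the epitope. The antibody therefore meets the same stretch of peptide in both lanes.

Read the blot in the ordinary way. Estimate both positions against the ladder, subtract the lower from the higher, and compare the digested band with the calculated mass. The shift of about 12 kDa brings the protein to backbone size, so N-linked glycans account for the excess within the resolution of the gel. The darker band is consistent with the same amount of protein occupying a smaller area.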